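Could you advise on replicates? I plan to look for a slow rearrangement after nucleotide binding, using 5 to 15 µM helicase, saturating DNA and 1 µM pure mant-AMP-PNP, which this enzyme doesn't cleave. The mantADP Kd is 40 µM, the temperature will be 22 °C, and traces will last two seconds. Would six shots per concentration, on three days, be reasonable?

Before counting shots, I'd ask whether the signal contains opposing changes, because no amount of averaging restores what they cancel. With hydrolyzable analogs, weakly held diphosphate leaves and dims, which can conceal a conformational rise. That is why one normally wants a product Kd well below the enzyme concentration, followed by a slowly hydrolyzed analog to order the steps.

Your nucleotide isn't cleaved, though. No diphosphate forms, so its 40 µM Kd is irrelevant, and any rearrangement that you see occurs without cleavage.

Go ahead with your schedule. Average each set of six shots, fit each day separately, and plot the rates against enzyme concentration, using the variation between days for your error bars.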